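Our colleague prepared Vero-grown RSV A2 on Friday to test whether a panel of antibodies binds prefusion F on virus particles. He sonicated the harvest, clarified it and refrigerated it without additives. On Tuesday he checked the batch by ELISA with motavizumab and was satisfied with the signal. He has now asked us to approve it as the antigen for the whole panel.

Keeping virus cold and untreated and then confirming that F is present is routine, but it does not establish conformation. Motavizumab binds both forms. F refolds irreversibly, and this sonicated, four-day-old batch probably has little prefusion F left.

He should titrate it beside stabilized prefusion protein in a sandwich ELISA with noncompeting capture. For AM22 and motavizumab separately, he should multiply the standard concentration by the sample dilution factor at a matching linear-range absorbance, then divide the AM22 value by the motavizumab value.

That ratio should guide a new harvest, starting around 60 hours, scraped and clarified cold without sonication. He should use it that day or fix it immediately for 12–24 hours at room temperature. Roughly 0.016–0.18% formaldehyde is a guide, since less may permit decay and more may destroy binding. The evidence is limited, so he should run a series with an untreated control and choose the middle of the range retaining both ratio and total F. He can then dialyze into high salt, store at −80 °C, verify inactivation and recheck stored aliquots.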